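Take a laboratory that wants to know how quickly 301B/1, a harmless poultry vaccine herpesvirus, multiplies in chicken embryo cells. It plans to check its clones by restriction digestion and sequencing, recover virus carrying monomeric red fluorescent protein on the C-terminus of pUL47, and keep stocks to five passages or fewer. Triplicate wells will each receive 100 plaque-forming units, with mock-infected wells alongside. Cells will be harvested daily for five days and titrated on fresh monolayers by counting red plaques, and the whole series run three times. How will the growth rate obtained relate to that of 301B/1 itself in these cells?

If I follow this virus through a day, it spends nearly all its time inside a chicken cell, because 301B/1 is strongly cell-associated and spreads to neighbours by contact. At harvest its host is trypsinized, waits briefly and settles on a fresh monolayer. Freezing without protection or lysing that cell would lose most of the infectivity, but ordinary live-cell transfer preserves it, and a similar fractional loss each day would barely alter the slope.

I next wonder whether carrying red protein on pUL47 slows assembly or spread. It would need to cost something appreciable in every round to bend a five-day curve. However, this tegument protein is generally dispensable for growth of related viruses in culture, the tag is monomeric, and checked clones at low passage leave little room for other changes. Could infected cells be too dim to count? Newly infected ones might be, but plaques have days to accumulate signal, and missing a constant fraction would lower titres without changing the rate.

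I therefore expect the measured rate to be essentially that of 301B/1 itself in these cells, provided they are titrated alive as usual. I would take it from the rising part of the curve, before the monolayer becomes limiting. An untagged parent run alongside would demonstrate the equivalence directly.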